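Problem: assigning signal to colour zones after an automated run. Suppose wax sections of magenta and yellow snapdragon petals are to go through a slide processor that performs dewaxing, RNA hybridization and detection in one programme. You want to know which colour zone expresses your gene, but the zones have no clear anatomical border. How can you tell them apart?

Inspect the slides before loading the processor, with the wax still on, and photograph any colour. Label each image by slide and section, then use it as a guide to the pigmented zones when that section's signal has developed. Waiting for the finished slides may leave you nothing to see. Although the evidence is limited, snapdragon's water-soluble magenta and yellow pigments can stay visible through embedding and then vanish during dewaxing and subsequent processing. Make photography the last job before you start the machine.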